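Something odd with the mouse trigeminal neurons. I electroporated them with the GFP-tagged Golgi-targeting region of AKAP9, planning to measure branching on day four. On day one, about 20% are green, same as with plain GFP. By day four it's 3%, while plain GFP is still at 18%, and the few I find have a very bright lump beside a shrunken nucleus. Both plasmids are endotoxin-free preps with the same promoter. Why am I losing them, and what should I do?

Most likely the fragment is killing the neurons, possibly by accumulating at the Golgi. In adult rat DRG neurons it suits readouts at 24 to 36 hours but is too toxic for multi-day work, and yours probably behave similarly. Equal day-one percentages show that delivery is fine, and stable plain GFP argues against promoter silencing. The bright lump is probably aggregated protein or a collapsed Golgi, and the shrunken nucleus suggests apoptosis.

For day four, electroporate a fluorescently marked AKAP9 CRISPR construct before plating, with a non-targeting guide as control and a cytoplasmic red marker for tracing. Check depletion at 48 hours and survival through day four in your cells. Knockout removes AKAP9 everywhere, so keep short fragment experiments to test the Golgi pool. It may also block axon initiation, so score that separately from branching.

If you need the fragment for longer, try a half, a quarter and a tenth of the present amount, keeping total DNA constant with empty vector. Follow marked fields daily, and fix sister coverslips on day two for GM130, cleaved caspase-3 and DAPI. If the brightest cells die first while dim ones keep Golgi-localised GFP, overexpression is the problem. Healthy red cells that lose their green would instead indicate fragment turnover. Check that the tolerated dose still displaces endogenous AKAP9, using an antibody that recognises a region outside the fragment.

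A weaker promoter, or a doxycycline-inducible version switched on for the last 24 to 36 hours, might also help, though sustained Golgi disruption could be lethal even at modest expression. Measuring branching on day two is the simplest alternative if the cells are still healthy then.

Don't score branching in the present day-four survivors, because they are a sick, selected minority.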